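In LAMP at 65°C, shortening F1c and B1c, the stem-forming segments of the inner primers FIP and BIP, often makes reactions faster or cleaner. Conventional design keeps these stems at 20-22 nt with melting temperatures (Tm) of about 60-65°C, so screening only around those values can miss the best assay. Trimming conventional stems to 16-18 nt cuts time to threshold by about a quarter, though background can persist. For stems already near Tm 53°C, removing two to four bases each reduces no-template signal to minimal levels, sometimes at a cost in speed.

One untested explanation is that shorter primers misfold and interact less. Weaker stem pairing could instead be responsible. Either way, the best length varies by primer set, so screen several.

1. Trim F1c and B1c together from their 5′ ends, keeping everything else constant. Keep the untrimmed pair as a control.

2. Use two-base steps, such as 18, 16, 14 and 12 nt. Concentrate on 12-17 nt with each stem's own nearest-neighbor Tm above 45°C.

3. If background persists, go lower, since some sets become clean only at Tm 35-40°C. Stems near 10 nt can slow amplification markedly.

4. Follow replicate positives and three or four no-template controls per pair by fluorescence for 90 minutes. Choose the fastest pair whose worst control shows minimal signal.

The benefit is established for one gene, with thousands of plasmid copies in a guanidine-supplemented mix. Some sets gain no speed, never become clean or gain background at certain lengths. The effect on detection limit is not established.

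For low-copy work or other conditions, compare untrimmed and trimmed pairs directly. Give each three strong positives, eight negatives and eight replicates at the lowest input the untrimmed pair usually detects. Background can mimic detection, so check low-copy products on a gel: true products form ladders, while false ones tend to smear. If a trimmed pair is faster or cleaner and detects as often, confirm it with 20 negatives and a replicated dilution series in your sample matrix. Otherwise, keep an adequate original or change target site.

If previously clean negatives start yielding the true product, decontaminate and replace reagents. If only crude samples are slow, improve sample preparation. Keep a validated assay that already meets your needs. When the primer set itself is slow or prone to background, trim both stems before abandoning the site.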